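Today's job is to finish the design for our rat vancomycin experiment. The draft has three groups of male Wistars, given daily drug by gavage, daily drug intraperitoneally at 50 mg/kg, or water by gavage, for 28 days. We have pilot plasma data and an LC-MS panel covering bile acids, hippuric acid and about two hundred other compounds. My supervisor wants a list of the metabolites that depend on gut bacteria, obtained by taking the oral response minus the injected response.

That subtraction assumes injection leaves the bacteria alone, and renal clearance does not guarantee it. I should expect secondary bile acids and hippurate to fall in the injected rats too, probably less steeply. Subtracting could erase much of the signal we want. Taurine-conjugated primary bile acids track gut exposure more selectively, but they may rise only with gavage, and flat values would not clear the injected group.

So I need to test that group. I will add injected vehicle and untreated controls, size groups from the pilot's bile acid variance, and bleed at a fixed fasted hour on days 7, 14 and 28. Above all, I want fecal vancomycin and community composition for both routes. The evidence here is thin, and delivery through bile is only a hypothesis.

I will model log10(value / concurrent untreated median) with treatment and day fixed and animal random, contrast each arm with its own vehicle, and cluster the responsive metabolites' t-values by Ward's method. If injection resembles gavage and several secondary bile acids fall repeatedly, I will not subtract. Hippurate also depends on host glycine conjugation and renal function, so kidney injury markers go on the order.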